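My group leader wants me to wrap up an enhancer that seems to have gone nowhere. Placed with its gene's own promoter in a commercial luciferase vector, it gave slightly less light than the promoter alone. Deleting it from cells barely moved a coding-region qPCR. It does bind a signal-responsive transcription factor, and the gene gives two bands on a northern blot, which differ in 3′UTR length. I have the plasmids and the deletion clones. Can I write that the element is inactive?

I can only write that no transcriptional enhancement was detected and that processing is untested. The vector ends in the SV40 late polyadenylation site, where almost every transcript gets cleaved. If this enhancer helps cleavage at a weak site, that reporter left it nothing to improve. A coding-region qPCR pools the isoforms, so it could miss the effect too.

I'll begin by finding the proximal site in 3′ end sequencing data or the annotation. If the short isoform stays under roughly 30% in most cell types, the site is probably weak.

The essential job is swapping the ending. My existing SV40 plasmids are A, without enhancer, and B, with it. From these I'll make C and D respectively, removing the SV40 site entirely and inserting about 100 base pairs around the proximal site, including its upstream and downstream processing elements. The full UTR would bring in stability effects.

After equimolar transfection and normalization, B/A gives me the transcriptional effect and (D/B)/(C/A) the processing effect. I also need D/C, the net change in output. My B is already a little low, which would inflate the processing ratio even if D never rose.

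If D does rise, I'll transfect linearized plasmids, treat the RNA with DNase and make random-primed cDNA. Read-through is the qPCR signal beyond the site divided by the signal inside luciferase, and it should be lower in D than in C. An actinomycin D chase and 5′ RACE should show unchanged stability and start site.

Then I'll return to the deletion clones and parental cells, measuring long isoform over total mRNA with and without the activating signal. Resting cells may show little, and isoforms can shift while total mRNA and protein hold steady.

Support for this mechanism is narrow, so I'll treat it as a hypothesis until those checks agree.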